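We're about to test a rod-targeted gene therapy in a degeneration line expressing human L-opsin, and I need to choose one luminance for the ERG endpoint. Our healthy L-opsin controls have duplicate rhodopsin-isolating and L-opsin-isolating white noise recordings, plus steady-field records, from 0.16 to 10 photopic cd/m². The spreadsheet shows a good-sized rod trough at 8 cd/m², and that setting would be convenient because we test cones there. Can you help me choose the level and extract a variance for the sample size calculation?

Those spreadsheet values arise when software cross-correlates the ERG with the stimulus and labels a trough, whatever the waveform's shape. Between about 2.5 and 10 cd/m², rhodopsin modulation can generate something resembling a sign-reversed cone response, at almost the directly driven size. Your trough could therefore be an inverted cone-like P1, whose unproven origin makes it a poor measure of rod rescue.

Return to the traces and confirm that pigment excitation was the correlation reference. At every level, compare the rhodopsin response with identically processed steady-field noise, your dimmest rod response and the negated L-opsin response, using signed correlation. An upswing near 15 ms followed by a dip near 40 ms points to inversion. Labs disagree on this effect, so verify it in your controls.

Document inverted levels separately and unaltered. Choose your endpoint among reproducible levels with the normal rod shape, probably 0.16 to 0.6 cd/m². Measure each mouse's N1 there against the first 6 ms, and base your sample size on the between-animal variance of those values.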